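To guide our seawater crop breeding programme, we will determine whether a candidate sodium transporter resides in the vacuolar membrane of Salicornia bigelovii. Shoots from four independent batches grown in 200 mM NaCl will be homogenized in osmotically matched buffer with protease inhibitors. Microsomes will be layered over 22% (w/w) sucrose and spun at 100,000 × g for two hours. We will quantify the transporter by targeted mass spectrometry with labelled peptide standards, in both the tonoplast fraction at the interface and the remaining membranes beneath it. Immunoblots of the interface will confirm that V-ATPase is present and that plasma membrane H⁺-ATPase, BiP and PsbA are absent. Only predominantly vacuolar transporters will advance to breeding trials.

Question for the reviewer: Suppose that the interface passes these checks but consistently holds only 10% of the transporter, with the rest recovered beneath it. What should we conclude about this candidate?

The immunoblots establish that the interface contains tonoplast with little contamination from plasma membrane, ER or thylakoids. They do not establish how much of the tonoplast reached it. Reading 10% of the transporter as 10% vacuolar assumes that nearly all vacuolar membrane stays above the sucrose, and nothing in the proposal tests this.

That assumption is doubtful. A 22% sucrose layer has a density of about 1.09 g/mL, which lies within the range expected for tonoplast vesicles. Salicornia shoots also contain both large water-storage cells and photosynthetic cells, whose vacuolar membranes need not have the same ratio of protein to lipid. The interface may collect only the lightest vesicles, while protein-rich tonoplast, and any caught up with other membranes, passes through. Matching the osmolarity of the buffer limits osmotic damage but does not make these densities uniform. A very clean interface could thus hold a small minority of the tonoplast.

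Measurement error is a less persuasive explanation. Labelled peptide standards correct for differences in ion suppression between the fractions, and protease inhibitors make major degradation unlikely. Agreement across four batches argues against a chance handling loss, although a cushion that excludes most tonoplast would do so every time.

The candidate could certainly reside mainly in the plasma membrane or another compartment. However, an exclusively vacuolar protein would give exactly the same result if tonoplast recovery were 10%. If recovery were instead around 80%, the result would argue strongly against a predominantly vacuolar location. These cases lead to opposite breeding decisions, and the stated checks would pass in both.

I would conclude that some of the transporter is probably in the tonoplast, and I am confident that its main location remains undetermined. The candidate should be held, without rejection, while the applicants measure tonoplast recovery in both existing fractions by adding marker peptides to their assay. These should cover the vacuolar pyrophosphatase and a tonoplast aquaporin, since V-ATPase also occurs in endosomal membranes. If the markers lie mostly at the interface while the transporter lies beneath, the candidate fails the criterion. If they sink with it, this separation has not tested the criterion and gives no grounds for dropping the candidate.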